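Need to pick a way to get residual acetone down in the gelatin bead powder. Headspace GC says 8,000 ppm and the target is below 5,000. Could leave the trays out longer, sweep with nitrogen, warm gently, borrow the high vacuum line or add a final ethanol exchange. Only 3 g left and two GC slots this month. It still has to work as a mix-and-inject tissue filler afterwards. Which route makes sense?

I'd sweep with humidified nitrogen and keep the high vacuum line as a fallback. You only need to remove around 40% of the acetone, and high vacuum, even without heat, can make uncrosslinked gelatin beads wet more slowly. They then stiffen more slowly during mixing, which matters for a filler injected straight away. Crosslinked beads may behave differently.

Acetone can be trapped in dry, glassy gelatin, where diffusion limits removal. That makes more time on trays or dry nitrogen slow, whereas a little water loosens the matrix and lets acetone escape. I'd spread the beads thinly, use about 50 to 60% relative humidity overnight at room temperature and watch for tackiness. Then redry for 24 hours at atmospheric pressure, 25 °C and about 25% relative humidity. If removal stalls, try gentle warming in dry nitrogen, about 30 to 35 °C for 24 to 48 hours. Ethanol exchange comes last, because it loses powder and adds another solvent with the same usual 5,000 ppm limit.

If you do need vacuum, use a cold trap and open the tap slowly with a frit in place so the powder can't fly. High temperatures are out, because they can crosslink gelatin under vacuum. Resting the beads in water for an hour before mixing should restore stiffness, provided your procedure allows the wait.

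To protect the 3 g, I'll first ask how much the GC needs and whether one slot covers several vials. If it does, I'll compare about 300 mg humidified and then dried with 300 mg dried under vacuum. Otherwise, the first slot goes to the humidified sample. If that passes comfortably, ideally below 4,000 ppm, I'll treat the rest identically. If it barely moves, I'll check that a small portion still works after warming or vacuum, then use that route. The second slot confirms the bulk. Samples need sealing immediately, and weight loss won't substitute for GC because water will dominate it.

Humidifying or warming might change wetting too. Before committing the bulk, I'll compare treated and untreated powder for uptake of a 20 µL water droplet (ideally about a second), mixing time, passage through the intended needle and shape retention. I'll also correct for moisture when weighing, since drier powder contains more gelatin per gram.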